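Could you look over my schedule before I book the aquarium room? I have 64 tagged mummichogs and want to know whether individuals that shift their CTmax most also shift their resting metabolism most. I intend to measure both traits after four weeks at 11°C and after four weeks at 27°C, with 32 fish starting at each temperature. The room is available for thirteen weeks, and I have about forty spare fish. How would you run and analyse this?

I would start all 64 at 11°C, then give them four weeks at 27°C. After warm acclimation and testing, expect killifish to retain about 1°C of extra CTmax, along with reduced metabolism, a month into the cold. Earlier cold does not seem to affect warm readings. Your warm starters would show smaller CTmax shifts and larger metabolic shifts, which could manufacture a negative relationship between them. Even for the means, your equal split removes only half the bias.

Use some spares as constant-temperature controls, tested on both dates. The evidence covers one species and does not exclude time effects, and my precautions are untested.

If you keep both orders, proceed as follows.

1. Spend your extra time on the warm starters, giving them six to eight weeks at 11°C. Take spares through the same history and test different ones at intervals to see whether values level off.
2. Do respirometry before CTmax, and keep warm trials before cold readings to a minimum. Let some warm starters skip theirs. If only the tested fish stay elevated, suspect hardening rather than slow acclimation.
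3. Fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, with metabolism logged and replicated tanks included. Period is interchangeable with the interaction, so leave it out. Individual slopes require replicate readings.
4. Obtain the order contrast and its confidence interval at each temperature. If a gap appears only at 11°C, estimate the average temperature response from round one.
5. Compute warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism. Correlate these within each order and check that the answers agree.

Either way, inspect the variances and model them separately if unequal. More variable cold readings will dominate your scores. Independence alone produces R² = Var(cold)/[Var(cold) + Var(warm)] between change and cold value, so don't call that a trade-off.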